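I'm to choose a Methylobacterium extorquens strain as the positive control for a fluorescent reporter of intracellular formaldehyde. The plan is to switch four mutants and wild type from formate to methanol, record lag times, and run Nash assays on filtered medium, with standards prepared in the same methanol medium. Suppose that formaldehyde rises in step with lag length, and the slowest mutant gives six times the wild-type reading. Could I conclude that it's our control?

Interference from the medium would be most people's concern, but the matched standards account for that.

My difficulty is that the measurement and the claim belong to different compartments. Material turns up outside a cell when there's too much within, and also when an ordinary amount is poorly contained. A correlation with slow growth can't separate these, because being poisoned and losing food could each delay growth.

Here Nash sees the medium, while the reporter is supposed to see the interior. If the slowest mutant is just losing formaldehyde, I'd be labelling a normal cell as high. A good reporter would show no increase, and we might discard it for being right.

So I could conclude only that this strain releases more. A lagging mutant can do that severalfold while its internal formaldehyde and viability match wild type, however tidy the correlation looks.

To qualify a control, I'll seed cultures near OD600 0.2 and collect 5 mL every two to three hours, since the internal peak can come hours before the external one. I'll drain the pellets completely, bead-beat them in a measured volume, and run Purpald on the cleared lysates against fresh 0.1–100 µM standards. Cell counts and microscopy will supply the cell volume for the conversion, and plating will track survival. Wild type spikes briefly too, so the strain and sampling time I choose must show an internal concentration clearly above that spike.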